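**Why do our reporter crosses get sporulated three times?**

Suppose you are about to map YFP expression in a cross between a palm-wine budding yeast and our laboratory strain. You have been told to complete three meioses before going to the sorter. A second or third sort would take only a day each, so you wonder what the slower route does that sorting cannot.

Meiosis shortens inherited blocks, while sorting only selects among them. In budding yeast reporter crosses, three meioses bring out considerably more loci than one, and extra sorts don't catch up. Opposing neighbors may stop canceling, or broad peaks may simply split.

1. Save first-meiosis progeny, because the gain differs between labs.
2. Intermate and sporulate twice more without selection, to accumulate crossovers.
3. Sort and sequence both populations identically, so peak counts are comparable.
4. Expect more peaks after three meioses at equal false discovery rates, and stay with three unless that gain is missing.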